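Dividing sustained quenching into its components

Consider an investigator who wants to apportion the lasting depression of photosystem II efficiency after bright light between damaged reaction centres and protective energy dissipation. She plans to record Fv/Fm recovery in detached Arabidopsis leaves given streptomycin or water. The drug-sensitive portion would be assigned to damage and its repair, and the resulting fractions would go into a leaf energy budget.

Such a budget requires the inhibitor to leave protective processes alone, and streptomycin does not. In detached Arabidopsis leaves it slows the epoxidation of zeaxanthin, a pigment involved in energy dissipation. Four hours after moderate stress, the de-epoxidation state remains roughly ten percentage points above that of controls, although Fv/Fm agrees. After severe stress in the cold, reconversion largely stops. Any dissipation sustained by the extra zeaxanthin would be entered in the budget as damage.

Pigments must therefore be measured before the fractions are assigned. Replicate leaves from both treatments are sampled before illumination, at its end and during dim-light recovery. After 5 min of darkness and an Fv/Fm reading, they are frozen in liquid nitrogen. Acetone extracts are centrifuged, filtered and analysed by reversed-phase HPLC for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z). The de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z).

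This exposes retention but does not correct for it. On finding the expected excess in treated leaves, the investigator should enter the drug-sensitive portion as one unresolved term covering repair and zeaxanthin retention.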